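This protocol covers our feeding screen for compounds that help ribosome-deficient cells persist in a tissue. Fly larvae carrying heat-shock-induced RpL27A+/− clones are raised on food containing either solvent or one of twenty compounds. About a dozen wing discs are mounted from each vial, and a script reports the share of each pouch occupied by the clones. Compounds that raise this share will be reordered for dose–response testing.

Ranking vials by their overall means can select compounds for the sex of the larvae that happened to be picked. Male wing pouches carry substantially less Minute tissue than female ones.

1. **Choose one sex for the screen and sort larvae before dissecting.** This matters more than any later step. If males average M, females average F and a fraction p of the discs are male, the vial averages pM + (1 − p)F. With only a dozen discs, p easily varies by chance. Extra females produce false hits, while extra males can hide real ones.

2. **Run a pilot on solvent food with both sexes from a single vial.** The sex effect has been described by only one laboratory, and its absolute size needs measuring under your induction conditions.

3. **Check induction if the pilot raises doubts.** Neutral clones should show no sex gap, and the Minute gap should remain with an autosomal hs-FLP. That pattern makes X-linked FLP dosage an unlikely cause.

4. **Heat-shock solvent controls alongside each set of compounds.** Use the same sex, since sorting does not remove variation between batches.

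5. **Rank compounds against those controls.** For each disc, use clone area within the pouch divided by pouch area.

6. **Stain for apoptosis and collect stacks through to the basal surface, where dying cells gather.** Record the apoptotic fraction of Minute cells in clone centres and, separately, within 8 µm (about two cells) of wild-type neighbours. This border readout has no detectable sex difference and is fairly steady across batches.

7. **Classify hits using both measurements.** A compound that increases coverage but leaves border death alone probably affects growth. One that lowers border death deserves follow-up even if coverage stays flat, because blocking apoptosis need not enlarge the clones.

State the sex on the hit list, and keep it the same for dose–response work.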